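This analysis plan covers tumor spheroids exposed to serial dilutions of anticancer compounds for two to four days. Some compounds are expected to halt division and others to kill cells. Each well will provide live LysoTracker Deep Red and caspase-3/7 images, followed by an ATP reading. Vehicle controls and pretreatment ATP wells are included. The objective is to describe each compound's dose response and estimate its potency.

The usual approach treats LysoTracker as a stress marker and fits a rising or bell-shaped curve, which overlooks how much tissue remains to be stained. Deep Red accumulates in a spheroid's viable outer layers. Arrested spheroids may be slightly brighter, but their smaller size lowers the total.

We will therefore analyze total fluorescence as viability. Totals will be divided by the vehicle mean and fitted with a descending sigmoid, or with two downward phases where arrest and killing separate. Each EC50 will be the concentration halfway between that phase's upper and lower signal levels. Fits will not be anchored to caspase activation or structural collapse, which can require severalfold more drug.

Mean intensity and caspase signal will be reported separately to help distinguish arrest from death. The concentration at which final ATP equals pretreatment ATP will provisionally divide cytostatic from cytotoxic effects.

Because this readout has been validated in few models, we will compare its EC50 values with those for ATP. Differences beyond about twofold, unmatched phases and compounds acting on lysosomes will be flagged.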